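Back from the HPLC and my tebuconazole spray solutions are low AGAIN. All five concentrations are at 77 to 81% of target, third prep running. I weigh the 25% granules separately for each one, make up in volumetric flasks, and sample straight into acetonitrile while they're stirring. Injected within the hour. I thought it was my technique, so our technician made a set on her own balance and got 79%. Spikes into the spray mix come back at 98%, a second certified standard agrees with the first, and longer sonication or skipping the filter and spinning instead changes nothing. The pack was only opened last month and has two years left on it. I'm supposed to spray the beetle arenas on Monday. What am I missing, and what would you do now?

My best bet is that the granules contain about 20% tebuconazole. Even an in-date pack can differ from its label, shifting every dose by the same proportion. Your checks cover nearly everything except the product itself.

1. Check the pack's stated strength and batch certificate, then assay three portions of ground granules directly, wetting them before extracting with acetonitrile. Include another lot if possible. A result near 20% confirms it.
2. If they contain 25%, coarse particles are probably escaping your sampling despite stirring. Extract a whole flask, including rinses. If that restores recovery, slurry the granules thoroughly before diluting.

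For Monday, use an assayed lot or, if yours is uniformly weak, weigh 1.27 times as much (for this pack only) and confirm by HPLC before spraying. That also increases the co-formulants, so record the adjustment. Report rates from measured concentration and spray deposit, since unrecognised underdosing makes tebuconazole look safer, and keep some granules for the supplier.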